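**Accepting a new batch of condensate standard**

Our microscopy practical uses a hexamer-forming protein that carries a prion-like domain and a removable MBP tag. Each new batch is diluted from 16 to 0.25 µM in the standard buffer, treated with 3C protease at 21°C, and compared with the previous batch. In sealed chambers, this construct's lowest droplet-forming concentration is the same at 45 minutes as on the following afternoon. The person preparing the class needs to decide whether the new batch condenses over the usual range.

1. Use the ordinary 45-minute reading. Incubations of 12 hours or more are needed when weakly interacting proteins, such as assembly mutants or isolated disordered domains, remain clear long after cleavage. This standard's boundary has already settled by 45 minutes, so an overnight wait would add nothing.
2. Dilute the old and new batches side by side in the same buffer, because differences in salt or pH can shift the boundary.
3. Add protease, seal the chambers, and keep them at 21°C. This prevents drying or temperature drift from imitating a batch difference.
4. Run a digested aliquot of each batch on a gel, since uncut protein can make a good preparation seem too soluble.
5. Image both series and count only round droplets, because irregular clumps may indicate damaged protein.
6. Record the last clear dilution and the first with droplets, together with the time, temperature and buffer. The apparent threshold lies between them.
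7. Accept the batch if its interval matches the old one. Otherwise, check protein concentration and digestion first, as both directly affect the reading.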